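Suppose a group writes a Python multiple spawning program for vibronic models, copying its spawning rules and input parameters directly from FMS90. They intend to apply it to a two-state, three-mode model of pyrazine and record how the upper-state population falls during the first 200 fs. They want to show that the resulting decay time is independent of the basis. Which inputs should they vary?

A quick scan toward large omax could pass off lost spawns as convergence, because the copied rules inherit a conflict.

Call the parent–child overlap at spawning p, and the largest overlap with existing functions after back-propagation q. The children that enter the basis, and so can receive population, are those satisfying both p > omax and q < omax. Increasing omax from a to b admits some candidates with q between a and b, but excludes those with p between a and b. The new basis therefore need not contain the old one. With FMS90's two-dimensional butatriene cation model, useful children are lost and transfer slows at both 0.9 and 0.1.

The group should start at 0.6, keep poptospawn at 0.01 or less, and lower csthresh until the populations are stable. They should then repeat identical pyrazine initial conditions at omax = 0.4, comparing populations and counting accepted and rejected spawns. Agreement means keeping 0.6. A difference that persists with more initial conditions means trying a lower omax if p causes the rejections, or a higher one if q does.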